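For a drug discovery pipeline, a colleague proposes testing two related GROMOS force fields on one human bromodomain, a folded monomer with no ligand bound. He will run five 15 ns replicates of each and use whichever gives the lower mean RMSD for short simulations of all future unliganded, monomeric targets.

This design answers a question about one bromodomain's RMSD. In such brief runs, differences among proteins and among replicates exceed those between the force fields, and better RMSD often comes at another metric's expense.

He should run about five diverse targets in triplicate, comparing paired differences in RMSD, hydrogen bonding, exposed area, secondary structure and available NOEs. If targets disagree, a larger collection analyzed with a mixed-effects model is worth attempting. Return the plan for that expansion, and approve an interim choice only when targets and metrics point the same way.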